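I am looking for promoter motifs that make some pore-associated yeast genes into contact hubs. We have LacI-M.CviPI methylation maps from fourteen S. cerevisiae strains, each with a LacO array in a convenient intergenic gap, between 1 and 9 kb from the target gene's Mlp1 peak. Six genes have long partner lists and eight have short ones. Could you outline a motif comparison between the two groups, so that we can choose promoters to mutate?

First establish that the groups reflect the genes. An array within about 3 kb of a pore anchor can yield several-fold to more than tenfold fewer distant partners than one at 6–9 kb, probably because it is held too still. Your insertions span both ranges, so a motif search could end up explaining your choice of cloning sites.

1. Measure from each array to the closest Mlp1 peak on either side, including peaks at other genes.
2. Plot partner count against that distance. A step up around 6 kb suggests a placement effect, even if local methylation is uniform.
3. Treat short lists from arrays closer than 6 kb as unclassified. Remake those strains at 7–9 kb, starting with the closest, and map them under identical conditions.
4. Reassign the groups using only similarly spaced arrays. Avoid a numerical correction, because the distance relationship is only roughly known and local context may contribute.
5. If two groups remain, compare motif frequencies between their promoters, treating hits from so few genes as exploratory.

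Hold off on mutagenesis until the hub labels survive this check.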